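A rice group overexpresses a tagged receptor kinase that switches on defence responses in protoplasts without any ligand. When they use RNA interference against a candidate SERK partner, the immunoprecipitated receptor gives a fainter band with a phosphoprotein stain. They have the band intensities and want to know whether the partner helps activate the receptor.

Above background, phosphostain intensity is P = aNf, where N is receptor amount, f is phosphate per receptor and a is constant. Knocking down a partner can lower N, even when inactivating the receptor's own kinase raises it. Falling P therefore cannot establish falling f. Protein staining gives S = bN, with b constant, so P/S tracks f alone.

Stain with Pro-Q Diamond, then Sypro Ruby, and divide. Because scarce receptor also weakens defence outputs, compare wild-type and dominant-negative partner in unsilenced protoplasts at matched S. Lower P/S and weaker defence with the variant support a signalling requirement.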